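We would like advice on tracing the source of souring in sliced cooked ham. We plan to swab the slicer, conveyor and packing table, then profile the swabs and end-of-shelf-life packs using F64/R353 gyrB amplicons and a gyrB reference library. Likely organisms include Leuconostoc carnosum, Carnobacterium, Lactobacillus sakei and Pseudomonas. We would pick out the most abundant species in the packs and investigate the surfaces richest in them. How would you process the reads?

Start by adding parE to the library. Your primers amplify this close relative of gyrB in Firmicutes, and it provides most Leuconostoc and Carnobacterium reads but only about a third of L. sakei reads. A gyrB-only search could make L. sakei look dominant and send you to the wrong machine.

1. Assign all pack and swab reads by gene and species.
2. Work out each species' parE fraction, parE / (gyrB + parE). If all are negligible, use gyrB alone.
3. Otherwise, add each species' two counts, without halving, and divide by the sample's total for both genes. Pseudomonas contributes only gyrB.
4. Sequence a known mixture of your suspects alongside, and compare it with both the combined and gyrB-only profiles. Combining is no guarantee of a closer fit, and Leuconostoc can still read severalfold low. Do not rank any species on an abundance that far off.

Unless the combined profiles reproduce the mixture less well, use them to choose the suspect species and the surfaces to investigate first.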